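A biochemist naturally assumes that if capturing protein A brings down protein B, capturing B will bring down A. In membrane complexes, true partners often work in only one direction, possibly because the tag used for capture is buried. Insisting on both directions excludes real members, as any compulsory test does when some true cases cannot pass it.

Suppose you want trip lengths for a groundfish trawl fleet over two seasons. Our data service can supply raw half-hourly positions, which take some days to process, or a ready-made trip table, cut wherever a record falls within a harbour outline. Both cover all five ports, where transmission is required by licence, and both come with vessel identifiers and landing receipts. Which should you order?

The table accepts only one kind of proof that an event occurred. Under such a standard, missing evidence becomes a negative finding. A harbour record is like the reverse capture: persuasive when present, but sometimes absent from a real case. A visit without one disappears, so the table will tend to show too few trips, some far too long. Our remedy must also go beyond the biochemist's, because a recovered visit needs a time.

Order the raw positions. Whatever the licence says, about one trip in eight can start or finish without an in-port record, and a warning flag cannot separate merged trips. Infer a call when a vessel goes quiet heading in, resumes heading out, and is missing for longer than the run to port and back would take. Set distance, speed and gap thresholds port by port, and match the calls to receipts. Then use distance divided by speed to carry each track to the dock.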